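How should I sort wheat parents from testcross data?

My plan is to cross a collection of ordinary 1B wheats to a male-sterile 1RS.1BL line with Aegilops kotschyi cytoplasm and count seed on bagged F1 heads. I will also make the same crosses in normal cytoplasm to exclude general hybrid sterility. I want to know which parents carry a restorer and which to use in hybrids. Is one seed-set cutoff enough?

A cutoff will identify parents that restore your tester, but those below it need another generation. With the Pavon 1RS.1BL tester in the greenhouse, certain parents give practically sterile F1s whose first-backcross (BC1) offspring set about 2 seeds per spikelet. That is the normal level for one restorer copy, around two thirds of full fertility. Both generations have a single 1B, whose restorer is perhaps masked by the F1's other genes. Your normal-cytoplasm crosses would be fertile with or without that restorer, so they cannot show that it is missing.

Here is how to see whether this happens with your tester.

1. Leave every sterile or nearly sterile F1 unclassified, and pollinate it with the tester's maintainer. This matters far more than where you put the cutoff.
2. Use markers or chromosome banding to find BC1 plants with one intact 1B and one 1RS.1BL. Plants with two translocated chromosomes have lost the arm you want to test.
3. Grow the selected plants with a single-copy restorer control, the sterile line and a normal-cytoplasm control.
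4. Bag heads before they flower and calculate seeds per spikelet. Matching the single-copy control shows that the chromosome restores in this background, without proving that the allele has full strength.
5. If the plants are still sterile, continue backcrossing and try a second tester before calling the parent a nonrestorer.

Hybrid use needs its own test. Chromosomes that work after backcrossing range from normal one-copy restoration to none at all in F1s with another sterile line. Cross both your candidate and a known restorer to the female you actually want, and score those F1s in the same season as the candidate's selected BC1 plants. If the known restorer's F1 and the BC1 plants reach the single-copy level while the candidate's F1 does not, record its restoration as background-dependent and pick another male for that hybrid.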